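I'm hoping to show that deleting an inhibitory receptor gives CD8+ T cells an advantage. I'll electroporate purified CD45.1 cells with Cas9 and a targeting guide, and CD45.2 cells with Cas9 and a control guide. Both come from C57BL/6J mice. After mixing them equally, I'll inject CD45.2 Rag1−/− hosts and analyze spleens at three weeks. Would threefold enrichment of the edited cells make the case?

Your targeting guide always travels with CD45.1. With unedited C57BL/6J splenocytes in these hosts, CD45.1 CD8+ cells already lead severalfold in the spleen by day 18, while CD4+ T and B cells show no preference. Should that carry over to purified, electroporated cells, an irrelevant edit would look beneficial.

Add recipients in which both donors get the control guide, keeping sex, dose, handling and timing identical. Calculate log2 of each mouse's harvest CD45.1/CD45.2 ratio over its input ratio. Pursue the receptor only if targeting raises that score above the control-only group's.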